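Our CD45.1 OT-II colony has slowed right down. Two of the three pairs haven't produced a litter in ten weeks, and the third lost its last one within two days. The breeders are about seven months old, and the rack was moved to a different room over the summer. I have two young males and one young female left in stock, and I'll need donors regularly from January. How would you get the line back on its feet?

Pair your young female with one of the young males today, and order backup females now. Breeder age is the likeliest problem, probably compounded by the move, and one female is too little to rely on.

- Give the second male two CD45.1 females (B6.SJL) aged six to eight weeks. This keeps CD45.1 homozygous, and hemizygous OT-II pups make good donors. Ordinary B6 females work if CD45.1/2 donors suit your transfers.
- Try the old males with young females too, since males usually stay fertile longer. Pregnancies would point to the old dams as the problem.
- Ask whether other lines slowed after the move, and have the light timer, noise and vibration checked. If so, request a quieter spot.
- Provide breeder chow, nesting material and a shelter, and leave cages undisturbed for several days after birth.

Allow about twelve weeks from pairing to usable donors, so January needs matings by October. Swap males if there is no pregnancy within a month, and request replacement breeders from another lab. Check offspring blood for Vα2, Vβ5 and CD45.1, and keep the first good females for breeding. Remember that male donor cells can be rejected by female recipients.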